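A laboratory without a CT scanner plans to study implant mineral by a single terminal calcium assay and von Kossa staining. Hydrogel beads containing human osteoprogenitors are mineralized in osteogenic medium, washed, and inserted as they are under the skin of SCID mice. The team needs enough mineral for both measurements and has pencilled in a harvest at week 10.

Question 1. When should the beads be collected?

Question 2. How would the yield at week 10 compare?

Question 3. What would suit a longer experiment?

Answer 1. Collect them by week 3. The timing is not firmly established, so first harvest a few pilot beads weekly through week 5 and divide their calcium content by that of matched, unimplanted beads.

Answer 2. It could be close to nothing. These beads carry no osteoinductive factor, so their mineral can resorb after about five weeks instead of seeding more. The loss happens in the animal and affects a chemical assay just as it would a scan.

Answer 3. Add BMP-2 at implantation, so that the beads form bone that persists.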